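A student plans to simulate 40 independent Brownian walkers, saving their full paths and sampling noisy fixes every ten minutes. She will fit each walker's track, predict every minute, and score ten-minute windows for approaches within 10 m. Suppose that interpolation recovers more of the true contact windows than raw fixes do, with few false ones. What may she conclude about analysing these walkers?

Model answer: One might fear that the extra contacts are invented, but the saved paths let her verify them.

Fitting tracks one by one and then measuring their proximity can also remove observed contacts. Among animals that travel together, losses can exceed gains, probably because the fits draw constant companions slightly apart. That outcome depends on having sustained companionship to disrupt.

These walkers move independently and meet by chance. Their motion is Brownian and their fixes are well under 30 minutes apart, which are conditions in which interpolation recovers contacts better than raw fixes do.

She may therefore accept the result at face value. Interpolation improves contact detection for these walkers at this sampling interval, and she should build their network from the predicted tracks as planned.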